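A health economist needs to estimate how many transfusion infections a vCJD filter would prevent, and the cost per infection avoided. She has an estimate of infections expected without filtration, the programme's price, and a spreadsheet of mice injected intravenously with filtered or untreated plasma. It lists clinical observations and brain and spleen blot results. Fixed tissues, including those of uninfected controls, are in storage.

With N expected infections, cost C and efficacy E, the cost per infection avoided is C/(NE). To obtain E, consider how recipients become spreadsheet entries.

Blood exposure can yield blot-positive disease, prion protein deposits found only by spinal immunohistochemistry (sometimes without symptoms), or transmissible illness without detectable abnormal protein. Blots capture only the first.

Let p be the true attack rate and s the fraction of infections that blot positive. The recorded rate is sp. For filtered (f) and untreated (u) groups, it follows that:

Apparent efficacy = 1 − (s_f/s_u)(p_f/p_u).

This equals E only if s is unchanged. However, plasma and soluble infectivity favour the hidden forms, so filtration might lower s. Halving it would make a useless filter appear 50% effective.

She therefore needs the missing categories. Have brain, spleen and cervical, thoracic and lumbar cord immunostained from every mouse, with lesions scored blind against age-matched controls. Otherwise negative mice lacking cord remain indeterminate. Compute E and C/(NE), with confidence intervals, first from blots, then adding specific deposits, then adding unexplained signs or lesions.

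Present these as scenarios, because whether humans develop such forms is unknown.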